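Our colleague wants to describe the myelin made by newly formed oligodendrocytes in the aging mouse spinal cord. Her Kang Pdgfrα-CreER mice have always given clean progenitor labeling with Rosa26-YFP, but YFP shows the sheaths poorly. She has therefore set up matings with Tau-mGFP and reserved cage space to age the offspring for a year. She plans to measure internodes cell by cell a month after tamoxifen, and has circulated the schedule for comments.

Keeping a trusted driver and changing only the reporter is the natural first move, but specificity belongs to the combination. With Tau-mGFP, Kang can produce GFP throughout the CNS, both a week and a month after induction, leaving no individual cells to measure. Cutting tamoxifen to one dose is unlikely to rescue it.

She should set up the matings with Rivers Pdgfrα-CreERT2, verifying its origin because the names are so similar. It recombines only about half of progenitors, which is acceptable for describing morphology.

The warning rests on little evidence and its cause is unknown, so she should examine pilot animals before aging a cohort. She should stain for GFP and PDGFRα at days 7 and 30, include vehicle-treated and Cre-negative mice, and require clearly separable cells. Some will be PDGFRα-positive progenitors, some will be premyelinating cells lacking both PDGFRα and internodes, and only those with internodes belong in her measurements.

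Any conclusion about how many oligodendrocytes are produced should be checked with EdU and CC1 in Kang mice without Tau-mGFP.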